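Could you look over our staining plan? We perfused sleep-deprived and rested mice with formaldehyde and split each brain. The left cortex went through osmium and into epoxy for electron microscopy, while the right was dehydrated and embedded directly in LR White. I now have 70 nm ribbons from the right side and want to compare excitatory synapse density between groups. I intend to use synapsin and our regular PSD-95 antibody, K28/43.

Your ribbons come from the hemisphere that never saw osmium, so go ahead with K28/43. That clone becomes densely nonspecific in osmicated tissue and gives almost no real signal in resin-embedded autopsy cortex. For such material, you would first screen its sibling clones on the actual sections. Freshly formaldehyde-fixed mouse cortex in LR White is a preparation it handles well.

Stain both groups together at your established dilution. Count PSD-95 puncta that persist across two or more sections next to synapsin, divide by volume, and compare the groups using one value per mouse.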